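A glowing skeleton on a PET scan is easily taken to mean that injected, radiometal-labelled cells have settled in bone. But dying cells release their metal, which collects there without them.

Similarly, a citrus shoot grafted onto diseased roots can have a PCR-positive stem yet transmit no infection, probably because bacteria keep arriving from below and their DNA survives them. Both signals can outlast what they supposedly identify.

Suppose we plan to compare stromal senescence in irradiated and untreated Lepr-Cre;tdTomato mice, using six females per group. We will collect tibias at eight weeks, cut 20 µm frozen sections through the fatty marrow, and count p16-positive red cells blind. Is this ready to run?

Here too, identity rests on a durable signal. Like metal outlasting its cell, tdTomato outlasts the stromal state, remaining in descendants that become adipocytes. Their p16 would be credited to stroma. After repeated marrow ablation, this lineage's senescence markers lie mainly in adipocytes. After irradiation that is only a suspicion, so amend the plan to test it.

1. Co-stain p16 with perilipin for adipocytes and LepR antibody for stroma.
2. Assign each positive nucleus in z-stacks. Sorted-cell qPCR cannot substitute, because sorting loses most mature adipocytes.
3. Record total and positive cells per marrow area for each type and mouse.
4. Claim increased stromal senescence only if the positive fraction rises within perilipin-negative, LepR-positive cells.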